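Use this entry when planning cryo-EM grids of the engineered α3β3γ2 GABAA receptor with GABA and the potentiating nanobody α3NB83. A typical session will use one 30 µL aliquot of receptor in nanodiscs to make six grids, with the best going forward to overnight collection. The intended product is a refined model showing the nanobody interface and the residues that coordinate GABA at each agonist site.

1. Bring the receptor to 200 µM GABA and preincubate it with no nanobody present. This is the critical step, because starting with α3NB83 leaves one site closed and without GABA density, despite saturating agonist. Obstructed entry is the favored explanation, but poorly resolved GABA remains possible.
2. Add α3NB83 to 5 to 7 µM, keeping GABA at 200 µM. The nanobody binds the preloaded receptor, and both sites then show agonist.
3. Mark every subunit that the nanobody touches in the reconstruction, however slightly. The vulnerable site lies on the contacted β subunit, although the nanobody sits clear of the site itself.
4. Contour the map to show strong GABA density at one site, and inspect the other at that setting. A common setting keeps you from turning noise into a ligand.
5. Do not count loop C closure or a match to a GABA-bound backbone as evidence of occupancy. Both can occur without ligand density.
6. Build GABA wherever density supports it. Since low occupancy can escape detection, record any other site as "no visible GABA" and leave its ligand out.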